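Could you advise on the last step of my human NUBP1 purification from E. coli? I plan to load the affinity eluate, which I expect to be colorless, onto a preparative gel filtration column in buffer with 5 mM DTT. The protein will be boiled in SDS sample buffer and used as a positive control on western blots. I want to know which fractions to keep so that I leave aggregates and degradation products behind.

Run the eluate as it is and choose fractions from that profile. NUBP1's elution position becomes misleading when someone takes it as the size of the apo protein, because colorless material can be a dimer that falls to monomer after strong chelation. Your protein is going to be denatured for a blot, and you are assigning no native size, so that issue has no bearing on the job.

Spin the eluate to clear any precipitate, load a volume within the column's recommended limit, and follow absorbance at 280 nm. Collect small fractions across the void and the main peak. Do not reject the main peak for eluting near the size of a dimer.

Run the fractions on reducing SDS–PAGE and look for a strong full-length band with few smaller species. Leave out the void, any leading shoulder of aggregates, and late fractions rich in fragments. Pool the clean center of the main peak, measure its concentration, and freeze it in single-use aliquots for your blots.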